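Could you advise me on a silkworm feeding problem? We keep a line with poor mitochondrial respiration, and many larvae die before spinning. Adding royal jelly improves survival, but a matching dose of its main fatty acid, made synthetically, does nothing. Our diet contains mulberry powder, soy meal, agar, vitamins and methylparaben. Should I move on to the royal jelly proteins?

First make the diet with and without methylparaben. This preservative can harm mitochondria, and together with a mildly toxic synthetic preparation it could erase a benefit, even while royal jelly works.

On both diets, give affected and healthy larvae no supplement, the acid or royal jelly at unchanged doses. Use replicate fresh trays and record mold. Calculate supplemented minus unsupplemented survival for each diet. A clearly larger gain without methylparaben indicates masking, while losses among healthy larvae suggest toxicity. The evidence comes from one fly mutant, so silkworms need this direct check.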